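When does "no response" mean "not enough input"?

Bacillus lacking its normal ammonium assimilation route may produce no bypass mutants on standard agar. A bypass is within reach, but it is inefficient and needs much more ammonium than a recipe designed for normal cells supplies.

The yeast complex CORVET barely links artificial vesicles made for its relative HOPS. Given the right surrounding lipids, it works once the signalling lipid PI3P reaches about a tenth of the mixture. Each recipe was written for a less demanding user.

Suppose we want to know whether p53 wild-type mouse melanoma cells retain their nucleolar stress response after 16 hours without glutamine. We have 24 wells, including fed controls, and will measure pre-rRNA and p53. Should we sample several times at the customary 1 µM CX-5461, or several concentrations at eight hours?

The time course stakes everything on a borrowed amount, and below threshold even a competent system stays silent.

| Part | Bacillus | Vesicles | Melanoma |
|---|---|---|---|
| Input | Ammonium | PI3P | CX-5461 |
| Chosen for | Native route | HOPS | Fed cells |
| Mistaken verdict | No bypass | Dead complex | Blocked signalling |

Choose the concentrations. In colorectal cells lacking glutamine, 1 µM can fail even to deplete pre-rRNA, leaving p53 flat although synthesis of its activators uL5 and uL18 persists. About 10 µM can recover both responses. The cause is unknown, so melanoma needs its own titration. Test vehicle, 1, 3 and 10 µM in both media, checking γH2AX because the drug can also damage DNA. Take the lowest dose that moves both readouts, and suspect a downstream block only if pre-rRNA alone responds.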